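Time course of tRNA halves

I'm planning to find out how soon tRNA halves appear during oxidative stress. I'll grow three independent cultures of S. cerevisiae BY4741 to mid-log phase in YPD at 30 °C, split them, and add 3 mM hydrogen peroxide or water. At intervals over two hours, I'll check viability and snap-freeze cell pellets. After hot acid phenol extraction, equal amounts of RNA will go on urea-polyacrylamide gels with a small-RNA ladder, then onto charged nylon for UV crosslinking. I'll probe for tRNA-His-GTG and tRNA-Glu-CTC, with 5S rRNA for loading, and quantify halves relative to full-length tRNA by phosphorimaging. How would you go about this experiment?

The first thing we need to know is whether halves on the blot would have formed inside the cells. Yeast contains Rny1, a nuclease that can cut tRNA, so slow lysis could create fragments during preparation. Here we snap-freeze pellets and extract with hot acid phenol, which denatures proteins as the cells open. The water-treated cultures undergo the same handling and show us the background. They also cover any cleavage caused by the cultures becoming denser over two hours.

We might next worry that 3 mM peroxide kills some cells, making fragmentation a consequence of death. It is a substantial stress, and its severity depends on cell density, but we are splitting mid-log cultures and following viability throughout. We can therefore see whether halves rise before or alongside loss of viability. The cells will also consume peroxide, which is acceptable because we are timing the response to a single addition.

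Then there is detection. Halves are roughly 30 to 40 nucleotides long, well separated from intact tRNA on a urea gel, and the ladder will help us distinguish discrete products from a degradation smear. UV crosslinking is less efficient for very short RNAs, but should be adequate at this size. Northern blotting also avoids the ligation and reverse-transcription biases caused by unusual ends and modified bases.

For quantification, halves and intact tRNA may transfer and hybridize differently, but that bias should be similar across time points and so preserve the shape of the curve. Only a small fraction is likely to be cleaved, which suits the wide range of phosphorimaging and keeps the full-length denominator fairly steady. The 5S signal gives us a separate loading check.

We should go ahead as planned. I'm fairly confident that the risk of a misleading onset time for these two tRNAs is low, within the resolution of our sampling.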